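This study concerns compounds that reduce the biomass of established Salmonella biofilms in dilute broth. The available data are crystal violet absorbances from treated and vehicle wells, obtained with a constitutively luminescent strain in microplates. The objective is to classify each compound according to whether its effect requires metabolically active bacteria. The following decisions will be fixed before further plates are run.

**Dose selection.** Classification will require demonstrated metabolic suppression. Sodium azide at preservative strength, 0.02–0.2%, can fall short by a factor of thirty or more, causing dependent compounds to be labelled independent. Our provisional treatment will be 6% (w/v) in assay medium for 2 hours. Since its generality is untested, we will apply 0.5–10% azide and azide-free medium to established biofilms and log luminescence every 15 minutes overnight. We will adopt the minimum concentration and exposure giving background signal throughout the assay period.

**Allocation.** Pretreated biofilms will receive compound or vehicle, crossed with continued full-strength azide or azide removal. Continuation is necessary because inhibition reverses. Removal is the principal control, since it tests whether the films can still respond. Biomass will be stained at 2 and 4 hours. Azide is potentially lethal at these quantities and will be weighed in a fume hood and washed away before acidic steps.

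**Validity.** A run will qualify only if a parallel plate remains suppressed with compound present and azide alone preserves biomass relative to unexposed wells.

**Outcome.** For each time and azide condition, percent remaining will equal 100 × (compound absorbance − blank) / (matched vehicle absorbance − blank).

**Interpretation.** Dispersal absent under azide but restored after removal will support metabolic dependence. Dispersal under verified suppression will suggest independence. Absence in both arms will be recorded as inconclusive and will prompt checks of viability and of compound activity on films never given azide.

**Limitations.** Equimolar sodium chloride, 5.4% for the provisional dose, will address salt stress. Viable counts will assess survival, which restored dispersal cannot guarantee for every cell. We will treat luminescence as an indirect indicator of ATP and will not equate chemical arrest with natural dormancy. Any change in species, biofilm age, surface or medium will trigger a new titration.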